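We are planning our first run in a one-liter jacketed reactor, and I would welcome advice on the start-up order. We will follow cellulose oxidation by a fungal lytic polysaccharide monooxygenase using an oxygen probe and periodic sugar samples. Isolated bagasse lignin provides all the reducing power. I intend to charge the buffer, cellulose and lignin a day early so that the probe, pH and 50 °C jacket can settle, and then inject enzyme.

Let the reactor settle on buffer alone, and charge both solids when you inject the enzyme. Your proposed order would give a steady baseline, but lignin and cellulose kept warm together for a day can yield less oxidized sugar afterward. You might then wrongly blame aeration or scale.

For one liter, have 10 g of dry lignin, 20 g of swollen cellulose on a dry basis and 500 mg of enzyme ready. Once the instruments are stable, add them in quick succession, confirm the pH and start the clock. Use the same interval in every run, and obtain background oxygen consumption from a separate enzyme-free run. Should anything delay the enzyme, delay the solids too.

Do not try to refresh an early charge by exchanging its buffer. That removes the soluble phenolics thought to shuttle electrons, and the remaining solid does very little.

This behavior has had little testing, and laboratories report differing outcomes. Before committing the reactor, compare both start-up orders in replicate flasks with equal enzyme exposure. Charge early only if blank-corrected oxidized sugar is essentially undiminished.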